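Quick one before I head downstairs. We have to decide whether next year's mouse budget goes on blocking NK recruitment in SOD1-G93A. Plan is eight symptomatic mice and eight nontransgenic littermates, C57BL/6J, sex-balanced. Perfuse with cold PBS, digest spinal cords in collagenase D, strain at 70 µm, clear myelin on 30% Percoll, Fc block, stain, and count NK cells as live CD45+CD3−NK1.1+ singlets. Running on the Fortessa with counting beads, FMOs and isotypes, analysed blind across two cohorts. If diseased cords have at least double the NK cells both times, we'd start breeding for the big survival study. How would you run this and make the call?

Your decision rests on a rare population counted in two very different tissue backgrounds. The strain is fine, since C57BL/6J mice express NK1.1, and collagenase D should largely spare these markers. Excluding CD3 removes NKT cells.

The larger concern is that a plain CD45+ gate includes microglia. In symptomatic cords they become more numerous, more autofluorescent and brighter for CD45. The usual NK1.1 antibody is also a mouse IgG2a, which can bind CD64, a receptor that standard CD16/32 block does not reliably cover. As a rough illustration, half a percent of 100,000 microglia would add 500 false events, potentially rivalling the true count. FMOs and isotypes help if run on diseased cord, but can look clean on spleen or healthy cord, and an isotype only approximates the real antibody's background. This error would repeat in both cohorts.

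Residual blood matters less, because both groups are perfused. Beads cannot correct for losses during digestion and Percoll, but with identical handling I think a twofold recovery bias is less likely than microglial contamination. Even a true increase could reflect retention or local proliferation, and whether it does harm is a question for the survival study.

I would run it with one change, a stricter NK definition. Add NKp46 and CD11b, and count CD45-high, low-side-scatter, CD3-negative cells positive for both NK1.1 and NKp46, setting the boundaries with your controls on diseased cord. Use CD11b against CD45 to locate microglia, without discarding all CD11b-positive cells, because mature NK cells express it too. Start breeding if absolute numbers per cord double in that gate in both cohorts, and hold off if only the original gate doubles. I am fairly confident the original gate risks an inflated result, though I cannot say it would account for a whole doubling.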